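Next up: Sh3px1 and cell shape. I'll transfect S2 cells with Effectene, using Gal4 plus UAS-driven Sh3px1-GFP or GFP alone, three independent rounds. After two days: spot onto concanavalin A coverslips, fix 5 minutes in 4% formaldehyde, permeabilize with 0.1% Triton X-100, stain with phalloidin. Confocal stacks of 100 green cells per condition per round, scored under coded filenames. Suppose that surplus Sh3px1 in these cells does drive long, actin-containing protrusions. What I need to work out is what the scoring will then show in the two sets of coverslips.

Both sets share Effectene, Gal4, selection for green cells and the same surface, so the remaining differences come mostly from the proteins. One is that GFP is attached to Sh3px1, whose BAR domain dimerises and assembles on membranes. A tag could hinder that assembly, or encourage it through weak self-association. To change your result, though, it would have to abolish an activity that you are supposing is there. BAR proteins commonly tolerate terminal GFP, and nothing here suggests otherwise, so a modest change in strength is more plausible than loss of the phenotype.

The other difference is how well the two green signals reveal a cell's outline. Membrane-bound Sh3px1-GFP can highlight thin processes, whereas soluble GFP is faint in them and may partly wash out after brief fixation and Triton. Scoring in green could therefore exaggerate the contrast, and the distinctive localisation could give away your coding. Phalloidin deals with this because it labels actin in the same way in both sets. Use green to pick the cells, then judge their shapes in the phalloidin channel. Five minutes of formaldehyde is brief and might cost you some fragile tips, but it should preserve enough actin-supported protrusions to score. Concanavalin A also helps, since it spreads ordinary S2 cells into fairly smooth discs against which long processes stand out.

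You should see a clearly higher fraction of Sh3px1-GFP cells with long, phalloidin-positive protrusions in each of the three rounds. The GFP-only cells should be mostly round and flat, with broad lamellae and only occasional spikes or long processes. Expect some normal-looking cells in the Sh3px1 set, particularly dim ones, because transient expression varies widely. The exact percentage can't be predicted, but 100 cells per condition per round should readily reveal a substantial effect, and the comparison is sound as planned.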